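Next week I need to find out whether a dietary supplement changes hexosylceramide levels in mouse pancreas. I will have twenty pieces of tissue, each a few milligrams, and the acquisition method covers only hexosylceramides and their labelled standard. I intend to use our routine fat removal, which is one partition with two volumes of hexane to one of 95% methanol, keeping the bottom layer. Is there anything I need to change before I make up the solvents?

My targets all carry a sugar headgroup, and that settles the solvent choice. The water in this partition is a problem when one measures plain ceramides. In pancreas extract, their signal in the methanol drops by about a quarter at 2% water and by more than half at 5%, compared with anhydrous methanol. If they were in my acquisition method, I would start at 2%. But hexosylceramides, despite the similar name, stay mostly in the methanol at up to 5% water, just as the major phospholipids do. My tissue, solvent ratio and single partition all fit the conditions where that holds.

So the job needs only the usual steps.

First, I will weigh out about 3 mg of each pancreas and add the labelled hexosylceramide standard before extraction, so that it goes through everything the sample does.

Second, I will extract the lipids as usual and dry the extracts, mixing supplemented and control animals within each batch.

Third, I will make one bottle of methanol with 5% water by volume for the whole set. Each dried extract gets 1 mL of that and 2 mL of hexane in a solvent-resistant tube, in the fume hood.

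Fourth, I will vortex three times for 30 seconds each, then centrifuge at 5,000 rpm for five minutes to separate the layers.

Fifth, I will collect the lower methanol layer without drawing up any hexane, since the upper layer holds most of the triglycerides and cholesteryl esters.

Last, I will run the methanol fractions, divide each hexosylceramide peak area by that of the standard, normalise to tissue weight and compare the two diets.

Nothing I am measuring calls for a different water content. I will make up the 95% methanol and run the routine as written.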